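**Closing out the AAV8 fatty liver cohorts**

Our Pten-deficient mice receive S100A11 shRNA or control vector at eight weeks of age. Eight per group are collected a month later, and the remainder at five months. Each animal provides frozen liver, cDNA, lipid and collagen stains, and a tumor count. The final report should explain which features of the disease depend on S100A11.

1. Blot S100A11 and S100A10 at both harvests with paralog-specific antibodies, alongside qPCR. Prolonged knockdown can lower S100A10 protein, which transcript assays and short cultures miss. Evidence is limited, so verify it here.
2. If S100A10 drops below control levels, silence it alone in another group, matching the depletion. Laboratories report opposite effects on steatosis, so we must establish ours.
3. Assign outcomes to the treatment until S100A10 is shown preserved or restored. Its loss lessens fibrosis but encourages tumors in fatty liver, potentially overstating one benefit and hiding another.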